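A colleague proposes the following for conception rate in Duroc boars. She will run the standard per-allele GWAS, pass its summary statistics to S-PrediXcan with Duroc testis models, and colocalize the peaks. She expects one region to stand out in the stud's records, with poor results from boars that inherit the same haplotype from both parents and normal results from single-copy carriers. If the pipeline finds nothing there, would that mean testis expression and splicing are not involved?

The standard pipeline assumes that each allele copy adds an equal effect, which wastes much of the signal when only homozygotes suffer. An empty result would therefore not exclude expression or splicing.

For fertility in Brown Swiss bulls, recessive statistics expose missed loci and produce candidate genes even through dosage-based models. Whether that gene recovery carries over to boars needs checking, so I recommend a side-by-side run.

Add scans coded 1/0/0 and 0/0/1 for reference homozygotes, heterozygotes and alternate homozygotes, with minor allele and tested homozygote frequencies above 0.5%. Take the more significant coding at each variant and negate the 1/0/0 effects. If recessive peaks are stronger, send both inputs through the same S-PrediXcan models and colocalization settings.

For genes unique to recessive input, rerun the scans, selection and gene tests on simulated null traits that preserve the boars' relatedness, and set empirical thresholds if P values are inflated. If the lists agree, keep the original plan. Otherwise, pursue the extra genes that colocalize and survive, as candidates rather than established causes.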